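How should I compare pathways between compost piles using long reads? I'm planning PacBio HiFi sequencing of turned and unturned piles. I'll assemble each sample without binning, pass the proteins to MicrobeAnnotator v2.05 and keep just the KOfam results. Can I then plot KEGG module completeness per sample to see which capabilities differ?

Best answer: A plot made directly from that output could show pathways as complete on the strength of chance matches. Your annotator applies no score filter to KOfam profiles that lack a bit score threshold, and accurate reads won't change that. The resulting inflation is known for bacterial genomes. It isn't established for unbinned assemblies, so compare your scores before and after cleanup.

Pull the KEGG Orthologs (KOs) without thresholds from your database release, find their calls and look over the e-values. Discard those calls, then score the modules again with each protein's lowest e-value accepted hit. Compare module by module, because counts of near-complete pathways can conceal the changes. Anything that falls is unresolved, as you may have discarded a real gene.

Next, revisit unannotated proteins in the raw results. Among profiles with thresholds, keep hits scoring at least half the threshold at e-values up to 1e-5, and annotate only where they point to a single KO. These additions are less secure than passing hits.

Plot the revised scores, and verify alignments, domains and gene context before highlighting short modules or rescued steps.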